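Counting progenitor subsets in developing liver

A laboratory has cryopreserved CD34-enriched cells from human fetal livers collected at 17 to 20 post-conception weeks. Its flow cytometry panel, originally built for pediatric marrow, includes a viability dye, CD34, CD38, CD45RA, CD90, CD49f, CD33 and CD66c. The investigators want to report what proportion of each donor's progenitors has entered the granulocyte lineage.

Most people would first call the main CD66c peak negative and count the small tail above it as granulocyte committed. That marrow habit fails here. In second-trimester liver, CD66c, like CD33, is broadly expressed on CD34+ cells, possibly on a majority, so the main peak may itself be positive.

Block Fc receptors and place each threshold with a fluorescence-minus-one control made from fetal cells. Include adult blood mononuclear cells as an intensity reference only.

Next comes the decisive step. For each donor, gate CD34+CD38−CD45RA− cells and plot CD66c and CD33 separately against CD90 and CD49f. Calculate the fraction of CD90+CD49f+ cells carrying each marker. Where that overlap is substantial, the positive gate cannot serve as a count of committed cells, and excluding it would discard phenotypic stem cells.

Report the result as CD66c expression, giving both percentage and intensity. Claims about commitment or engraftment require sorting and functional assays. The evidence for this pattern is limited and qualitative, so check surprising staining by titration and with a second clone.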